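An assay that needs a second event after the one you care about will miss every case in which that event fails. Fungal mating is often scored by counting colonies that carry both parents' drug resistances. Where nuclei normally merge early, mutants unable to merge them give few colonies despite fusing their cells normally, probably because the fused cells stall or die.

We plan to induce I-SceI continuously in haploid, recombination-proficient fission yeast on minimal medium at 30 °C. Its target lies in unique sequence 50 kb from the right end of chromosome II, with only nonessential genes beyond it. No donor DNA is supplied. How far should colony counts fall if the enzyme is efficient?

Here too, colonies report an event only through its aftermath. Fusion must be followed by growth, and cutting must be followed by death.

Expect almost no fall. The cell can spare the severed tip, and degradation runs about 19 kb inward to a repeat, which recombines with another subtelomeric copy to restore a telomere. The target is now gone, so further induction does nothing. Nearly every cell survives, and an efficient enzyme looks inactive. Survival at this site does not report cutting, so change the site or the readout.

1. For a killing assay, use an internal site such as lys1, with essential genes on both sides and no nearby flanking direct repeats.
2. Divide induced by uninduced colony counts, and normalise to a strain without the site.
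3. If the terminal site must stay, insert a marker beyond it, induce without selection, and score marker loss above the uninduced background. Validate this against cutting measured by quantitative PCR.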